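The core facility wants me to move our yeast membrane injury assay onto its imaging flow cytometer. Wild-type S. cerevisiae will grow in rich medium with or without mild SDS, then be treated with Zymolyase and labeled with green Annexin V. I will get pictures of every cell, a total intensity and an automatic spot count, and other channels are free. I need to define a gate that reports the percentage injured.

In digested yeast, Annexin V marks old division sites even when no stress has been applied. Neither total intensity nor a raw spot count says where the signal lies, so a gate on either would admit cells whose only signal is at a bud scar.

I need position, and the pictures can supply it. I'll follow the Annexin V with Calcofluor white and record chitin in a free channel. Scars appear as rings, so I'll mask those and count green spots outside the mask.

That mask has to depend on shape. SDS-induced patches coincide with small chitin spots, and a simple Calcofluor brightness threshold would erase them along with the scars. I'll look through the image gallery to confirm that this instrument can tell a ring from a spot, and that untreated cells have their green signal mostly on rings. If it can't resolve them, the scoring stays on the microscope.

Otherwise, my gate will be single cells with any green spot outside a ring, reported as a percentage for both treated and untreated cultures.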